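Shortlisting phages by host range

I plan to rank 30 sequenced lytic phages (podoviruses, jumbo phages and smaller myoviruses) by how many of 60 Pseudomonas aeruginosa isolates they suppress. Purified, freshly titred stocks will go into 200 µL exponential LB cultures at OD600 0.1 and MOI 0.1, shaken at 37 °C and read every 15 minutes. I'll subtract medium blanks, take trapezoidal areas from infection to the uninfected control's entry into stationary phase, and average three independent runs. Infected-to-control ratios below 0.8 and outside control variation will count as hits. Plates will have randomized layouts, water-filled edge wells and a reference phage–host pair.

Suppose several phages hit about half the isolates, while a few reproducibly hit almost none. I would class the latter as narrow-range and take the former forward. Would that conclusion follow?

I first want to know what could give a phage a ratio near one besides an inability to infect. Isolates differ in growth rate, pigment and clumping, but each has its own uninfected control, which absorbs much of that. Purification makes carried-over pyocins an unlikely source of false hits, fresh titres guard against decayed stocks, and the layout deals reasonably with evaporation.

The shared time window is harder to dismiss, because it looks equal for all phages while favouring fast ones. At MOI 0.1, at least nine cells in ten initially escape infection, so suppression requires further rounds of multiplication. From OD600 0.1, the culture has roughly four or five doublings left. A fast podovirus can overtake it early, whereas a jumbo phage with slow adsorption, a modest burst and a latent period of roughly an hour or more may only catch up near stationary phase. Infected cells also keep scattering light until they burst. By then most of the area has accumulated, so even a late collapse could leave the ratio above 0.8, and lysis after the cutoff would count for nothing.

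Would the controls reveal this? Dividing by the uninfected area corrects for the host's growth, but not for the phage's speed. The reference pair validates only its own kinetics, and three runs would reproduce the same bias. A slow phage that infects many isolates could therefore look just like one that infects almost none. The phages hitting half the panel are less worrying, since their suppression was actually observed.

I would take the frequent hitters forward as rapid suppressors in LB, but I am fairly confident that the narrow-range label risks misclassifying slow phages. What would a broad but late-lysing phage look like if I changed nothing? Its table would show ratios near one on almost every isolate, with tight agreement across three runs and a well-behaved reference pair. I would read that consistency as strong evidence of resistance. If the low scorers were mostly jumbo phages, I might even decide that they were specialists as a group. Meanwhile, their wells could be clearing a few hours after my last scored reading, and I would be discarding some of the broadest candidates. A plaque test might reinforce the mistake, because large phages can kill in liquid yet form barely visible plaques.

The window therefore has to include those later hours. Resistant regrowth is little reason to exclude them, since a fast phage that holds a culture down for ten hours should still remove well over a fifth of a day's area.

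I would integrate every pair and its control over a fixed 0 to 24 hours, rerunning any plates that stopped earlier and keeping the same hit criteria. I would shortlist from those counts and report lysis speed separately.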